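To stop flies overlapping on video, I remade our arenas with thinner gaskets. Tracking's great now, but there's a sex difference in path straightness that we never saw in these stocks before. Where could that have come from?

Most likely the lower ceiling. A gap that lets flies walk can still make their paths less straight, and females tend to be affected more, probably because they're bigger.

Measure the gap with the arena clamped, since gaskets compress, and film both sexes from the side. Then run one batch with old and new gaskets, scoring edge and centre separately. If the difference appears only with the thin ones, use 3 mm for both sexes. Even that may confine large flies, so check any other height or unusually big stock against a taller arena.

If overlaps return, keep one sex and treatment per arena and analyse per-video averages, which largely tolerate identity swaps. Confirm this by hand-correcting a few videos. If you need individual identities, correct the tracks or try a sloped-floor arena about 3.5 mm high with a Sigmacote-treated lid.

Better tracking could also have uncovered a real difference, though that's less likely. In that case, hand-checked tracks or single flies should show it with the old gaskets too. Until you know, don't pool data across designs.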